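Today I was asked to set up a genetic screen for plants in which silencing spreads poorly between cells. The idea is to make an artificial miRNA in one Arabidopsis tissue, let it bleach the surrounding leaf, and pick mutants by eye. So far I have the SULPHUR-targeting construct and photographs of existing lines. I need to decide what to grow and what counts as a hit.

The customary choice is to express the miRNA from SUC2 and watch vein halos, but those halos are partly supplied by the phloem, which the RNA enters mainly through primary plasmodesmata. I could walk straight past a plant with defective secondary channels.

I will make the epidermis my source by using ATML1. With so little chlorophyll in that layer, the leaf only turns pale if RNA passes through secondary plasmodesmata into the mesophyll. My parent should be single-locus, fertile and clearly bleached, and mesophyll P19 should reduce its bleaching.

A hit will be an M2 plant with a partly greener blade, since full recovery is unlikely. I want normal AGO1 loading and, ideally, continued target repression in the epidermis. If its miRNA level is down, I must resist throwing it out. I will first compare its mesophyll/epidermis miRNA ratio with the parent's, because a drop suggests that movement is affected too.

This design has little track record, so I will run a pilot before promising any yield.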